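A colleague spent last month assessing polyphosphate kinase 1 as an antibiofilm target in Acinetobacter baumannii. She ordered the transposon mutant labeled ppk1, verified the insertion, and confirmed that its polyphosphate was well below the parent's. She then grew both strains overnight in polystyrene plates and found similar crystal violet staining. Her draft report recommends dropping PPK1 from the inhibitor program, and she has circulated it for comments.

The recommendation outruns the data, because this species has two PPK1s. Her mutant behaves like one lacking PPK1B, which supplies much of the polyphosphate but is dispensable for biofilm. Losing PPK1A reduces biofilm while leaving polyphosphate near normal. She should locate both genes by protein similarity, identify her disrupted copy, and measure both endpoints in each mutant using translucent, passage-matched cells. Any biofilm defect needs complementation. This division rests on one strain and other laboratories' findings vary, so she should verify it in hers before judging the family.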